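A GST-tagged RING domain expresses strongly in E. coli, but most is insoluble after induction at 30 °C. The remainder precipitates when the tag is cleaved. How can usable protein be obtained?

My best bet is that the RING is misfolding because it is made too quickly with too little zinc, and GST is keeping some of it in solution. Grow to an OD600 of about 0.6, cool to 16 to 18 °C, add 100 to 200 µM zinc chloride and induce overnight with 0.1 mM IPTG.

Purify in 50 mM Tris, 300 mM NaCl, 5 to 10% glycerol, 0.5 mM TCEP and 10 µM zinc chloride, at pH 7 to 8.5 and at least one unit from the cleaved domain's pI. Leave out EDTA, checking the inhibitor tablets and protease buffer too. Cleave at 4 °C, below about 1 mg/mL, and go straight to gel filtration.

If it still precipitates, run the uncleaved fusion on gel filtration. Material in the void suggests poor folding, often from bad boundaries, so try constructs extended by 10 to 30 residues, using AlphaFold to keep flanking helices intact. Also check whether it needs a partner, as BRCA1 does with BARD1, and coexpress if so. A well-behaved fusion points instead to solubility, so screen salt and pH in small cleavage reactions.

MBP or SUMO fusions are the next things to try, ahead of refolding. For ubiquitination assays you can often leave GST on, although its dimerisation can exaggerate activity.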